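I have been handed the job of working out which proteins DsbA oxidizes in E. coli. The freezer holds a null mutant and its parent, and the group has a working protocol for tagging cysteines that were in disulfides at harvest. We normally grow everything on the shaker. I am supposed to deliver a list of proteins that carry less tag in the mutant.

My readout shows whether a bond exists, whatever made it. With plentiful air, some substrates will oxidize without DsbA faster than growth supplies new reduced protein, and I will overlook them. Shaking both strains equally cannot prevent that.

I will therefore start both at low density in screw-cap tubes, filled to the brim and sealed, and keep a shaken pair beside them. Samples go into cold TCA the moment I uncap them. I will compare parent with mutant separately for each condition, and record which condition revealed each candidate.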